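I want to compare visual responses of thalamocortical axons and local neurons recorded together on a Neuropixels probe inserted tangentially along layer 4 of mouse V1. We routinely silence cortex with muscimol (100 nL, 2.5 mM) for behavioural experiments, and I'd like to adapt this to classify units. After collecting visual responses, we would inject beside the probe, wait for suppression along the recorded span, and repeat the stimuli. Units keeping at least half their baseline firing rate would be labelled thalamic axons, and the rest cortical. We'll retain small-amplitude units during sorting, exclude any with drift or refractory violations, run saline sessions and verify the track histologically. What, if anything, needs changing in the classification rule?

If the rule works, cortical cells go quiet while thalamic axons carry on, since their spikes start far from the injection. So how else could a unit land on either side of the cutoff?

A cortical cell could escape the drug, although waiting for suppression along the span limits that. An axon from unsilenced cortex could survive too, but in layer 4 I'd expect thalamic arbors to dominate the detectable axonal signals. Saline sessions and drift exclusion cover most mechanical losses.

Now, could a real thalamic axon seem to go quiet? Silencing V1 removes layer 6 feedback, which can shift thalamic firing either way. More directly, we're recording terminal arbors bathed in millimolar-source muscimol, and we can't assume they're insensitive. Presynaptic GABA-A receptors could shunt or alter their spikes. The sorted waveform can also include both the brief axonal spike and the slower postsynaptic current it evokes, and muscimol could change that second part as well. With units this small, a modest change can drop spikes below detection or move them to another cluster, even while the thalamic cell fires normally.

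Would your controls catch that? Saline wouldn't reproduce it, histology wouldn't see it, and the drift filter might just discard those axons. Behavioural silencing tells us nothing about whether they stay detectable. A lost axon would look like a silenced neuron, contaminating your cortical group with the very responses you want to compare against it. Moving the cutoff wouldn't fix that.

So I'd drop "the rest are cortical" and classify from the pre-injection waveforms across channels. Look for a brief, propagating spike with a delayed synaptic component for axons, and a compact somatic waveform for local neurons. Use survival under muscimol as support for an axonal label, never disappearance alone as proof of a cortical one, and leave ambiguous units unclassified.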